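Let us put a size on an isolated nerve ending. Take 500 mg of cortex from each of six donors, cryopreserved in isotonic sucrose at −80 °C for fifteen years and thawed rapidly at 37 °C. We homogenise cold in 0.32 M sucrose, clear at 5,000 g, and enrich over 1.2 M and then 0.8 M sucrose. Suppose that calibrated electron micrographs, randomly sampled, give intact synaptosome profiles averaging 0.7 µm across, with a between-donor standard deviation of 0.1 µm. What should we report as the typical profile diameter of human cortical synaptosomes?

We have a calibrated ruler, so let us ask what separates our particles from the synaptosomes we want to describe. The obvious difference is fifteen years in a freezer. Ice and concentrated solutes can shrink or rupture terminals, and because all six donors share that history, averaging would not cancel the error.

How large would it need to be? Moving a diameter from 0.6 to 0.7 µm takes roughly 60% more volume. Isotonic sucrose and rapid thawing are well suited to preserving terminals, and little changes chemically at −80 °C. The terminals also pinch off and reseal after thawing, in isotonic medium, and we measure only intact profiles. Damage should therefore cost us mainly yield. A lasting volume change that large among the survivors is unlikely.

Next we consider selection. Clearing at 5,000 g is fairly hard and, depending on its duration, will lose some larger terminals, while the sucrose steps select by density. Random imaging cannot restore those losses. That could trim the mean and is a reason to state the spin conditions, but 0.7 µm sits comfortably within the usual range of roughly 0.5–1 µm, with no sign that we have kept only small fragments.

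Finally, sections often miss a particle's equator. For equal spheres, the mean profile is about 79% of the full diameter. That would matter if we claimed a three-dimensional size, but we are reporting profiles, so no correction is needed.

We should report a typical profile diameter of about 0.7 µm, with a between-donor standard deviation of 0.1 µm and six donors. The standard error is about 0.04 µm, giving a 95% confidence interval of roughly 0.6–0.8 µm. We describe these as intact synaptosome profiles from cryopreserved human cortex, measured by electron microscopy, and give the isolation method alongside.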